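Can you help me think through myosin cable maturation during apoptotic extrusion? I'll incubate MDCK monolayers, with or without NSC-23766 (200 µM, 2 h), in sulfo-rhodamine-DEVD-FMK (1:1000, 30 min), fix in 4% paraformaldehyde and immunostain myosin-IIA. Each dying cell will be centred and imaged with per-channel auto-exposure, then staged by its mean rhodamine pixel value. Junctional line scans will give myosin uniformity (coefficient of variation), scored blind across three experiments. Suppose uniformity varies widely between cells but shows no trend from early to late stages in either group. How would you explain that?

The obvious reading is that the myosin cable does not become more uniform as extrusion proceeds, and that inhibiting Rac1 with NSC-23766 makes no difference to this. Cable uniformity would then simply vary from cell to cell.

That depends on rhodamine brightness putting the cells in the right order. Even with fixed imaging settings, it would be an imperfect clock. The FMK probe binds active caspases irreversibly, so its signal reflects enzyme abundance, probe entry and retention during the labelling period. Caspase activation is also fairly abrupt, and cell shrinkage changes the mean intensity independently of it.

Auto-exposure is the larger problem. With the dying cell centred as the main bright object in the rhodamine channel, the camera will expose dim cells for longer and bright cells for less time, bringing them all towards a similar pixel value. The remaining differences will largely reflect cell size, bright spots and background. Your early and late bins will each contain a mixture of real stages. The myosin coefficient of variation is a ratio, so it largely survives exposure changes, provided background is subtracted and pixels are not saturated. Real differences between cables would therefore remain, but be shuffled along the stage axis. That produces wide scatter and no trend in both groups, and blind scoring or more replicates cannot repair it.

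Stage the cells by geometry instead, using the apical area enclosed by the neighbours and the dying cell's height in z-stacks, and use rhodamine only to identify apoptosis. Fix the exposure settings, or correct existing images using the recorded exposure times. Live imaging of tagged myosin would give the time course directly.

The flat result is best explained by scrambled staging, and it leaves open both whether the cable matures and whether Rac1 is involved.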